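Nitrite assays are meant to track how much benzene a nitrate-breathing microbial community has eaten. In heavily diluted cultures, however, nitrite can appear before any benzene is touched, probably because other members feed on vitamins in the medium. Crediting one process with a signal that several produce exaggerates that process.

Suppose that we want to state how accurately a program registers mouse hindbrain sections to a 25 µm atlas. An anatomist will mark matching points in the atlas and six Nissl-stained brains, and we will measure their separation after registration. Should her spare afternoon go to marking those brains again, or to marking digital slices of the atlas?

This separation also has two producers. The program corresponds to the benzene degraders and the anatomist to their neighbours, since her misplaced marks create distance even under perfect alignment. Her error can be several times the program's, so good software could be reported as poor. Marking again cannot expose a wrong section that she chooses every time.

Take the digital slices, where the truth is known. Cut them at your usual angle and spacing, shift, rotate and warp them, alter the contrast, and save every transform. Register them with unchanged settings, and have her locate about 20 landmarks blind. Report annotator, algorithm and combined errors separately, and label the real brains' distances as combined error.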